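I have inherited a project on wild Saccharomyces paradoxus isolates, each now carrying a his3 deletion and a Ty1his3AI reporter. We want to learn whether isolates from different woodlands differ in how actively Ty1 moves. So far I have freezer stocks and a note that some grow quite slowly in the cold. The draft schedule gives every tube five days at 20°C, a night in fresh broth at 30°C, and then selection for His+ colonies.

I should catch every isolate in mid-exponential growth, after the same number of doublings, and plate it on the spot. Five days could put the fast isolates into stationary phase, where apparent rates can be something like sixfold lower. The warm night would suppress new events while the His+ fraction dwindled with each doubling. I could end up ranking growth histories and calling them woodland differences.

First I need growth curves at 20°C, giving me each lag, each doubling time and a density at which nothing has begun to slow. I will try 10⁷ cells/mL.

Next I will make precultures at 30°C and start independent 20°C cultures near 5,000 cells/mL. Since g = log2(final viable density / initial viable density), that means about eleven doublings. Each isolate gets its own appointment, at lag + g × doubling time, though measured density will decide the actual harvest. Isolates with few events get bigger flasks and no extra time.

I will spread cells on histidine-free and rich agar, correct for dilution, and divide His+ counts by viable counts. My fluctuation estimates will be labeled apparent rates, with phase and g attached, because the estimators assume that marked cells grow normally.

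If I am ever forced to regrow a sample, I will plate the amount its earlier frequency suggests, plus threefold and tenfold amounts. Frequencies before and after, f0 and f1, give retention per doubling as w = (f1/f0)^(1/g), so a similar regrowth should end near f0 × w^g. Here g must come from colony-forming units, because the cells that wake up divide more often than the dilution implies.

I cannot assume that effect sizes from laboratory yeast carry over, and the suspected fitness cost behind the loss is unproven. I will therefore verify matched doublings, compare w among isolates, and repeat the key contrasts at another density.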